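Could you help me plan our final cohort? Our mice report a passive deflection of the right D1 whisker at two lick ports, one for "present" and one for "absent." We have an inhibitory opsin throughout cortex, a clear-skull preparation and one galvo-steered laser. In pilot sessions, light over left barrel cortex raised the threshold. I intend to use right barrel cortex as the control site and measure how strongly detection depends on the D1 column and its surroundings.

The essential change is to silence both sides together as well as separately. Left-sided silencing can bias your mice toward "absent" and right-sided silencing toward "present," even on blanks, so your planned contrast could exaggerate the deficit. Even against laser-off trials, bias could account for most of your pilot shift.

1. Map the D1 representation in each hemisphere.

2. Interleave contralateral, ipsilateral and bilateral silencing. A sensible but untested split is 12% of trials each, 10% with light off the brain and 54% without laser. Present every amplitude, including zero, in every condition, sampling densely near threshold.

3. Equalize light per site. Alternate the beam rapidly between two spots, blanking it in transit, and place the second spot off the brain on unilateral trials. Record to confirm comparable suppression, since residual activity can preserve detection of strong deflections.

4. Fit P(yes) = 1/(1 + exp(−(b0 + b1 × amplitude))) per condition. Report bias (b0) and sensitivity (b1) separately, because threshold, −b0/b1, blends them. Include false alarms and d′ = z(hit rate) − z(false-alarm rate) at each amplitude. Use the variation among your pilot mice to size the cohort for a small bilateral effect.

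5. Compare everything with laser-off trials. Sensory loss predicts little ipsilateral change and a bilateral deficit at least as large as the contralateral one. Imbalance predicts opposing unilateral shifts in b0 and false alarms that disappear bilaterally. You may see both. If bias cancels, take the remaining bilateral sensitivity loss as your answer. Unilateral fits cannot substitute for it.

6. Swap the ports' meanings in some mice. A decision bias will track "present" and "absent," while a motor bias will track lick direction.

The evidence is thin, the mechanism is tentative and other labs' results are mixed, so treat step 5 as a real test. Check again if you move to active whisking or fine discrimination.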